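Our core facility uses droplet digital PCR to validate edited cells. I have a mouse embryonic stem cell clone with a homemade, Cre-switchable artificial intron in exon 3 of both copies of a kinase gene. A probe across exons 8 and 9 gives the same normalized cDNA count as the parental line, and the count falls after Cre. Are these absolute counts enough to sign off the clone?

Counting one convenient junction is standard, but even a precise count includes damaged transcripts that carry it. Your intron's donor may splice directly onto exon 4, omitting the remainder of exon 3. An affected allele can do this part of the time without Cre and almost exclusively once recombined.

Put your effort into a second probe, spanning the end of exon 3 and the start of exon 4. Run both probes on parental, untreated and Cre-treated cells. For each, divide target copies by reference copies, divide by the parental ratio, and multiply by 100. Suspect skipping if the new probe gives the smaller percentage. Confirm it by amplifying from exon 2 to exons 4 and 5 and sequencing the products, including weak ones.

Also count the exon 3 bases beyond the insertion. Their removal should shift the frame and cause an early stop. If it does not, move the intron, because an active kinase could remain.

Artificial introns have behaved inconsistently across laboratories, with no established skipping rate, so your design needs this direct test.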